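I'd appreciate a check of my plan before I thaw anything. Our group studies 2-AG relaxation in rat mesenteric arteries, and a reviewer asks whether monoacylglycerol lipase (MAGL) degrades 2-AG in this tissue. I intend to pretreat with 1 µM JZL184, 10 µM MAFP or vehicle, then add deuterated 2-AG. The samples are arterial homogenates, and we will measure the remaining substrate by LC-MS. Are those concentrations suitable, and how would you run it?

Yes, keep those concentrations. They cause trouble when the readout is relaxation of a contracted artery, because the inhibitors can lower tone themselves. You are measuring substrate in homogenates, which have no tone to lose, so ordinary micromolar inhibition is appropriate.

1. Thaw the homogenates on ice and dilute them to equal protein concentrations in buffer near pH 7.4. Avoid serine hydrolase inhibitors such as PMSF in the buffer.
2. Divide each animal's sample among vehicle, 1 µM JZL184 and 10 µM MAFP, matching the solvent content. Include a buffer-only tube to reveal losses unrelated to the tissue.
3. Preincubate all tubes for the same period, such as 30 minutes at 37 °C, so that covalent inhibition can develop.
4. Add deuterated 2-AG to 1 µM. Immediately quench an aliquot as the time-zero sample, and incubate the rest for 20 minutes.
5. Stop every sample in the same way, using cold acetonitrile containing an internal standard distinguishable from your substrate. Spin down the protein and keep the extracts cold.
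6. Measure labelled 2-AG and labelled 1-AG, and add them together. The substrate isomerises spontaneously, so counting only 2-AG would overstate hydrolysis.
7. Calculate the percentage remaining as 100 × (sum at 20 minutes)/(sum at time zero). Compare each inhibitor with its matched vehicle, treating animals as the replicates.

Expect little substrate to remain with vehicle. Protection by both inhibitors supports a role for MAGL. Extra protection by MAFP may reflect other hydrolases, since it is much less selective. If the reviewer also wants rates, shorten the incubation or use less protein so that substrate loss is linear with time.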